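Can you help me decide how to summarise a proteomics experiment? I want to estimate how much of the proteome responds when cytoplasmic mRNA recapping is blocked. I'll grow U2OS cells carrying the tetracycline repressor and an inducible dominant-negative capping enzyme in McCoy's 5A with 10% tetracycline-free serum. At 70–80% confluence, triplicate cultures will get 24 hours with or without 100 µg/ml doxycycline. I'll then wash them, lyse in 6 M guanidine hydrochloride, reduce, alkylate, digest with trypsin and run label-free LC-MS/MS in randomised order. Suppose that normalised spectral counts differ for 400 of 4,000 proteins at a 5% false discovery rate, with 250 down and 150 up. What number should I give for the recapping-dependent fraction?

You can't give a recapping-dependent fraction from this design. You could report only that 10% of quantified proteins (6.25% down and 3.75% up) responded to doxycycline treatment plus induction.

The difficulty is the dose. Induction usually needs roughly 0.1–1 µg/ml, so 100 µg/ml is at least a hundredfold higher. Doxycycline inhibits mitochondrial translation at roughly a tenth of your concentration, and 24 hours is long enough to deplete respiratory chain subunits, trigger stress responses and slow growth. Only the induced cultures receive the drug, so these effects could account for many of the 400 changes, in either direction. The false discovery rate doesn't protect you, because drug-induced changes are real differences too.

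First check whether the intended dose was 100 ng/ml. Then titrate to the lowest concentration that gives full induction, and run the repressor-only parental cells with and without that dose alongside your inducible line. Count the proteins whose response differs significantly between the two lines, and divide by the number quantified to estimate the fraction responding to blocked recapping.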